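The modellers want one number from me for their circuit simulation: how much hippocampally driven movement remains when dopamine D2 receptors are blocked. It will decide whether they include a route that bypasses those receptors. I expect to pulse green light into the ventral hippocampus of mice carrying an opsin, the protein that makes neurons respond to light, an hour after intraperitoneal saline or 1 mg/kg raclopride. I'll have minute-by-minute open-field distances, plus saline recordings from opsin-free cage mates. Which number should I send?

The tempting number is the opsin animals' rise under raclopride, less the saline controls' change. But with this dose, site and light, opsin-free mice also speed up, which they don't do undrugged. My subtraction would leave that rise in the estimate, and the simulation could acquire a pathway just to account for it.

So the cage mates need raclopride as well. Every mouse will get both injections, counterbalanced and three days apart, with the same light power, schedule and prior exposure.

I'll express each session as light-on minus baseline metres per minute, since percentages balloon when baseline movement is low. The number to send is the drugged opsin mean minus the drugged control mean, with its confidence interval. The equivalent saline difference gives the unblocked value. Both assume that specific and nonspecific effects add, and a smaller value under raclopride could simply reflect general motor suppression.

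If the drugged interval is wide and crosses zero, I'll ask them to keep both versions of the model. I'll support a surviving effect only if it lies above zero.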